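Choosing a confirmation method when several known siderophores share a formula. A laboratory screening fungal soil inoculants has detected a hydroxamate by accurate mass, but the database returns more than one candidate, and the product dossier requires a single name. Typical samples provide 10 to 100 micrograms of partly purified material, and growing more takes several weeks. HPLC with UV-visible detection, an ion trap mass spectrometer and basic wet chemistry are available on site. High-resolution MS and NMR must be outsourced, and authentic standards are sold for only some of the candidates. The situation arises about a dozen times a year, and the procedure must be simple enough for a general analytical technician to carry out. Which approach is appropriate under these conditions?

Use ion trap LC-MS/MS of the iron-free ligand, matched against an in-house library. It needs only micrograms and distinguishes many isomers.

Reserve half the sample. Treat 5 to 10 micrograms overnight with excess 8-hydroxyquinoline, wash with chloroform and run the aqueous layer on a shallow C18 gradient, collecting MS2 and MS3 at fixed settings. Build the library from identically treated standards, and require both co-elution and matching fragment ratios. For example, protonated ferrichromes with trans anhydromevalonyl groups lose hydroxyornithine (130 Da) strongly, while cis forms mainly shed successive acyl groups (112 Da). Judge the whole pattern, since cis forms also lose 130 weakly, as acyl plus water.

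Where no standard is sold, use an extract of a documented producer strain. A match to published spectra alone supports only a probable name.

Outsource NMR for unresolved cases, starting a larger culture immediately to obtain about 1 mg. Further accurate mass measurement of the intact molecule cannot separate the candidates.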